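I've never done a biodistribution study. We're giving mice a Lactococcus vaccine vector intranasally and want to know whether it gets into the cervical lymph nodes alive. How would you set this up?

I'd culture the nodes, since PCR and fluorescence also detect dead bacteria, and section others, since colonies can come from the capsule or attached lymphatics. Use an antibiotic-marked, fluorescent strain and give about 10^9 CFU in 5 µl per nostril under light isoflurane, as larger volumes reach the lungs. Plate the inoculum to confirm the dose.

Take five mice each at 2, 6, 24 and 72 hours, plus vehicle controls. Collect superficial and deep cervical nodes first, then spleen, lungs and finally nasal tissue as your positive control. Wet the fur with ethanol and change instruments between tissues, because carryover mimics delivery.

Homogenize nodes in 200 µl PBS and plate everything on selective GM17 at 30°C for two days. Confirm colonies by PCR and report CFU per node. Practice finding the deep nodes beforehand, and spike an untreated homogenate with about 100 CFU to check recovery.

Fix untrimmed nodes from extra mice at the peak time, stain for B220 and CD3, and count bacteria by compartment across whole sections. Intact bacteria in B or T zones, alongside positive cultures, support live entry.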